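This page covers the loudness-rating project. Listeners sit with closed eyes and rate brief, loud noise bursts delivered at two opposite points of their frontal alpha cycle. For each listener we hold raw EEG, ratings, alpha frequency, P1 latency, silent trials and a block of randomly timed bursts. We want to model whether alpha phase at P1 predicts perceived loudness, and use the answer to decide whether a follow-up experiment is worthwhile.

1. Build the phase predictor only from samples up to P1. Zero-phase filtering can nearly erase the separation between conditions by then, probably by importing later evoked activity. Response size could then masquerade as a phase effect on loudness.
2. Fourier transform the raw segment ending at P1. Remove negative frequencies, double positive ones, and multiply by the complex response of a causal filter passing 0.75 to 1.25 times the alpha frequency. Invert and call the final angle φ. The filter limits distortion at the segment's end.
3. Repeat at burst onset to assess delivery. Accurate onsets cannot validate zero-phase values at P1, and convergence at P1 is no reason to reject listeners as mistargeted.
4. Fit rating = a + b cos φ + c sin φ per listener, because phase is circular. Include the random bursts to cover the cycle, and test b and c jointly across listeners.
5. Check the suspected leakage by adding the mean random-burst response to silent trials and comparing both estimators.
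6. Interpret effects as reflecting mainly prestimulus alpha, since causal filters lag.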